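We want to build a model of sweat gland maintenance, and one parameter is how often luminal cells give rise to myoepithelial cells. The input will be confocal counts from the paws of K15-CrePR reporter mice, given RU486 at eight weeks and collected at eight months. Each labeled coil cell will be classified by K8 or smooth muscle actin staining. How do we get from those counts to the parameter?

Start with how a cell acquires its label. Suppose a coil contains L luminal and M myoepithelial cells, which recombine with probabilities a and b. Before any conversion, the myoepithelial share of labeled cells is

f₀ = bM / (aL + bM).

At the endpoint, labeled myoepithelial cells comprise those marked initially and their progeny, those marked by leak, and true converts. The first group persists for months, so waiting does not remove it. In adults, b is substantial, and shortening the pulse reduces a along with b. Your model could therefore infer conversion where none occurs.

What appears to bring b near zero is earlier induction. Give RU486 daily on postnatal days 5 through 9, then measure f₀ per mouse on day 22. Require a value near zero, with luminal labeling well above vehicle controls. Age littermates to eight months without redosing, and fit conversion only to labeling beyond what baseline contamination and leak in age-matched vehicle controls explain.

Laboratories report mixed results, so test the age dependence by also measuring f₀ shortly after adult induction with your reporter.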